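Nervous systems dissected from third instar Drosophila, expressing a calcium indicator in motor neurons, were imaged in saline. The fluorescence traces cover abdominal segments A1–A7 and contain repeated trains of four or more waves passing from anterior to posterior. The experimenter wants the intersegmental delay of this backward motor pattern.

1. How do these traces arise? The nerve cord generates backward waves by itself, and each segment brightens as its motor neurons fire.

2. Is an added stimulus needed? No. Intact larvae reverse too briefly for timing, which calls for a floss filament tied around the thorax. These isolated preparations already supply consecutive cycles.

3. How is the delay calculated? Find A7's dominant frequency f and check each segment's coherence with A7 for significance. Divide the unwrapped phases, in degrees, by 360f, regress against segment number, and take the slope's magnitude.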